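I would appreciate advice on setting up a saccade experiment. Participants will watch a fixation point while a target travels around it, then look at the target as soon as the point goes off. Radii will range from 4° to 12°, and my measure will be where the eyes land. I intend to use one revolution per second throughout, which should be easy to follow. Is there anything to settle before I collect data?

Settle the speed first. Saccades land inside the orbit even when a target is easy to follow. At 12°, expect to lose about a quarter of the amplitude at just 0.5 revolutions per second (rev/s), and nearly half at 2 rev/s.

Undershoot appears to follow linear speed, so start with a ceiling of v = 20°/s. For radius R, the rate is v/(2πR), giving about 0.8 rev/s at 4° and 0.26 rev/s at 12°.

Revolution rate plus radius explains the shortfall nearly as well, so pilot speeds around the ceiling at both extreme radii, matched once for linear speed and once for rate. Intermix stationary trials as each person's baseline, blank the target at saccade onset, and retain short saccades. Calculate gain as amplitude divided by radius.

Analyse direction separately, since the ceiling protects only amplitude, and slow down if lag or scatter is excessive. Keep a single ceiling if gain is acceptable and agrees at matched linear speed; otherwise set one per radius.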